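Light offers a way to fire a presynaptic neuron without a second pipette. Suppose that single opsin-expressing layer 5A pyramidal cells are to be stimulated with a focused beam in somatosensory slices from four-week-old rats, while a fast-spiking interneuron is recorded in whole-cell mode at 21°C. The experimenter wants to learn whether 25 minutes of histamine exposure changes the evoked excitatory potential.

The natural first choice is a brief baseline followed at once by histamine. However, when both cells of this rat connection are patched, responses nearly double over 20–30 untreated minutes as presynaptic release rises. Whether an unpatched, light-driven cell does likewise has not been established. If it does, the rise could cancel an inhibition or imitate an enhancement.

Begin with about five untreated connections, followed for 50 minutes from the first stimulus. Evoke two spikes at 10 Hz every 7–10 seconds, and accept only recordings with access resistance steady within 15%. Plot response size, and compare size, failures and the second-to-first response ratio between the opening and closing ten minutes.

"What drives the increase, and would knowing change the plan?" a reader asks. One candidate is washout through the presynaptic pipette, which light avoids. Another is repeated stimulation, which light retains. The untreated recordings guide you under either explanation. If they stay flat, use the brief baseline. If they rise, measure initial properties early and apply histamine after the plateau, against controls matched in time and stimulation.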